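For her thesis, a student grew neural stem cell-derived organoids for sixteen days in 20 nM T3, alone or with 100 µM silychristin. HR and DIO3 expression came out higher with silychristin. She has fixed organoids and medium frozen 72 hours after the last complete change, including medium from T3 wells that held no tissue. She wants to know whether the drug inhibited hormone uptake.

**1. The exposure lasted sixteen days. Why does that matter?**

Over two to three weeks, silychristin plus T3 can lift responsive genes above T3 alone, so her result is compatible with blockade. It cannot establish blockade, because the deiodinase inhibitor iopanoic acid produces the same rise.

**2. How can she tell whether anything was inhibited?**

She should measure T3 in the thawed media and find the fraction removed, 1 − (T3 with organoids / T3 without organoids). Uninhibited cultures should clear most of it, whereas effective silychristin should cut removal by around half. Dying tissue also clears less, so she must examine organoid size and apoptosis.

**3. What would implicate uptake specifically?**

She needs LC-MS/MS values for both 3,3′-T2 and 3′-T1. If removal falls while T2 / (T2 + T1) holds steady, transport inhibition is the likelier explanation. If T2 dominates, deiodinase inhibition is likelier. Evidence for this rule is limited to one laboratory, so she should test it by including 30 µM iopanoic acid with T3 in her repeat.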